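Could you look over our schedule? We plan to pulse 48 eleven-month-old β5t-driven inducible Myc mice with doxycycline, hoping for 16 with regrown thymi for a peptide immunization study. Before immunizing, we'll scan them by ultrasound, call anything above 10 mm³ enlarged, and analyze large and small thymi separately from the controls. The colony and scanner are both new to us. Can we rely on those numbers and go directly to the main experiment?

Run a pilot first, because one-third is a rough yield that may differ in your colony, and 10 mm³ is only a starting cutoff. Scan unchallenged induced mice and doxycycline-treated littermates at your intended interval, then count thymic cells and stain the epithelium, expecting about 60% reporter labeling even without regrowth. Define enlarged as over 1.5 times mean aged-control cellularity, find the matching volume, and check how often it misclassifies mice. Then induce at least 48, more if your response rate is lower, and sort with your own cutoff before immunizing.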